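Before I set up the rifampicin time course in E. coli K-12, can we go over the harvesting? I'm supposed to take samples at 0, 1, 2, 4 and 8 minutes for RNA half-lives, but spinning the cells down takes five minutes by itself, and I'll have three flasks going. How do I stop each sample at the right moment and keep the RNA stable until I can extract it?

Pipette each sample straight into ice-cold stop solution (5% water-saturated phenol in ethanol). It halts RNA decay, so spinning can wait.

1. In a fume hood, prepare labelled tubes with 1 ml stop solution per 5 ml sample, and chill them.
2. Take time zero just before adding rifampicin to 500 µg/ml.
3. Start the flasks ten minutes apart, at matching ODs, so timepoints never collide.
4. Invert each sample immediately, put it on ice and record the actual time.
5. Spin each series at 4°C, remove the supernatant, snap-freeze and store at −80°C.

To avoid phenol, use two volumes of RNAprotect Bacteria, vortex and leave five minutes at room temperature before spinning. Rehearse with water, because the first two minutes are tight.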